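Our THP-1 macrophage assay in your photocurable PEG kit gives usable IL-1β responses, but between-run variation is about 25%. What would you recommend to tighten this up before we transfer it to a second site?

I'd standardize the cells and stimulation first, since these usually contribute more IL-1β variation than the gel. A 25% between-run CV is not unusual for this kind of assay, and 15 to 20% is a reasonable target.

To locate the problem quickly, rerun stored supernatants from several runs on one ELISA plate. If the spread collapses, fix the immunoassay. Otherwise, include matched monolayers in your next three runs. If they rise and fall with the gels, look at cells and stimuli. If only the gels vary, look at casting.

I'd tighten things in this order:

1. Make one mycoplasma-tested working bank for both sites. Use a fixed window after thawing, such as two to four weeks, and keep cultures between 0.2 and 0.8 million cells/mL, because density history changes responsiveness.
2. Fix the PMA dose, exposure and rest period, using single-use aliquots. PMA itself induces pro-IL-1β, so inconsistent resting shifts the response.
3. Reserve single lots of serum, LPS and gel reagents. Stimulate near the dose-response plateau, and time any nigericin or ATP step to within a few minutes.
4. Measure irradiance at the sample position, and fix exposure, gel volume and time from mixing to curing. Remix every few gels because cells settle, and use fresh aliquots of any thiol crosslinker because it oxidizes. The swollen mass of cell-free gels makes a cheap batch check.
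5. Keep medium volume and collection time constant, since IL-1β needs time to diffuse out. Put a frozen pooled supernatant on every ELISA plate.

Include unstimulated and reference-stimulated gels in every run, with at least four replicates. Check viable cell loading in parallel gels before stimulation, because inflammasome activation kills cells and distorts endpoint normalization.

For transfer, agree on acceptance limits beforehand, then perform three runs per site with shared reagents and exchange supernatants. Match lamps by wavelength and measured irradiance. If absolute concentrations still drift, report results as a percentage of the reference response, which usually transfers better.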